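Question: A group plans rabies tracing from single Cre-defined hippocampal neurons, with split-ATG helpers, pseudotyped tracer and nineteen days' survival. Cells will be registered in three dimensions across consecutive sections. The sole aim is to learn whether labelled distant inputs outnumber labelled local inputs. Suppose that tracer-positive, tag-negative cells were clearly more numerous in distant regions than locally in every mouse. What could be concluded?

Model answer: Counting a sliced cell twice is a common concern, but registration across sections deals with it.

The design does depend on a repressed component, and incomplete repression can add considerably to a small tally. Helpers probably make a little TVA receptor without Cre, admitting tracer into untagged cells near the injection while distant regions stay clean. A claim of local dominance would therefore have to survive subtraction of the highest count from survival-matched no-Cre controls.

To mislead, however, an error must favour the conclusion drawn. Background may well be present here, but it can only enlarge the local count, which is already the smaller. Removing any amount would widen the gap. The group can compare raw counts in the ordinary way, with no additional controls, and conclude that labelled distant inputs outnumber labelled local ones, by at least the margin observed.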